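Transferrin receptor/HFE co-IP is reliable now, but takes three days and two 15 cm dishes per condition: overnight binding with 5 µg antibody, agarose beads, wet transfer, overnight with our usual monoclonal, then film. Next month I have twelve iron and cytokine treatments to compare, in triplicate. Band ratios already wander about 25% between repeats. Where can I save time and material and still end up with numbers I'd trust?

I'd move to smaller IPs on magnetic beads and replace film with digital detection. Film's narrow linear range and bead loss during washes are likely contributors to your 25% scatter.

1. Pilot the smaller scale first. From one lysate, compare your current IP with a quarter and an eighth of the material, using 1 to 2 µg antibody and about 20 µl magnetic beads. One 10 cm dish is roughly a fifth of your present input.

2. Compare two hours of binding at 4 °C with overnight, checking the unbound fraction for bait depletion. Keep the buffer unchanged, especially its pH, because HFE binding weakens in acid.

3. Try a rapid semi-dry transfer and two hours of primary at room temperature. If sensitivity suffers, keep the overnight primary, which still makes this a two-day protocol.

4. Use near-infrared fluorescence, or camera-based ECL if the signal is weak. Confirm with a twofold dilution series that both bands are in the linear range. A conformation-specific secondary helps because HFE runs near heavy chain.

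5. Run three independent batches, each containing all twelve treatments, an untreated control and an IgG control. Fit each batch's IPs on one midi gel, vary the lane order, and include a pooled reference.

6. Divide prey by bait in each lane, then compare with that batch's control. Blot inputs too, since iron and cytokines alter receptor abundance and can shift the ratio without changing binding.

Analyse log ratios with batch as a blocking factor and Dunnett's correction. At 25% scatter, triplicates can pick up roughly twofold changes but will usually miss 30% ones. Three parallel IPs from one pilot lysate will show how much scatter is technical. If most is biological, spend the savings on extra repeats.

If this screen will become routine, a sandwich ELISA capturing receptor and detecting HFE is worth developing, with hits confirmed by co-IP.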